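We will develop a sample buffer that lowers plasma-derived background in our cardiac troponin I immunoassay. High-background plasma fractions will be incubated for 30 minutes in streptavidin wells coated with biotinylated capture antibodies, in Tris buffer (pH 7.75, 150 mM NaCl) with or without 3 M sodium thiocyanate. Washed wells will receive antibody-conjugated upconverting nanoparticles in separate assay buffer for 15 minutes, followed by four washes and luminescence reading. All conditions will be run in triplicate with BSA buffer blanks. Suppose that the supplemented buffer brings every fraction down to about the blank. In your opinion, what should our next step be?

A fall to the blank could mean either that interference has been selectively removed or that almost nothing can bind in the well. The experiment contains no troponin-positive sample, so both outcomes would look identical.

The thiocyanate concentration makes the second possibility serious. At 3 M, it is twenty times the NaCl concentration and is a strong chaotrope, in the range used to elute antigens from antibodies. It is also present throughout the only period in which troponin can be captured. Using a separate nanoparticle buffer protects the detection antibody, but cannot recover analyte already washed away.

Rough numbers show how much margin there is. Troponin at 100 ng/L is about 4 pM, against perhaps 10 nM of capture sites averaged over the well. With a dissociation constant of 0.1 to 1 nM, equilibrium normally favours capture of at least 90%. A hundredfold to thousandfold loss of affinity, plausible in this chaotrope, would reduce that to roughly 1 to 50%. Likewise, a complex that normally lasts an hour or more could dissociate within seconds to a minute, so a 30-minute incubation would not compensate. Thiocyanate may also disrupt troponin complexes and alter epitopes. An unusually tolerant antibody is possible, but cannot be assumed.

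Loss of the coating is a lesser concern, because streptavidin and biotin bind exceptionally tightly, although the antibody itself could suffer lasting damage.

The next step should be a troponin recovery experiment before adopting the buffer, with the expectation that 3 M will remove much of the true signal too. Spike troponin, preferably the native complex, at roughly 10, 100 and 1,000 ng/L into buffer, plasma and the high-background fractions, alongside unspiked samples. Test 0, 0.1, 0.25, 0.5, 1 and 3 M thiocyanate, and include wells pretreated with 3 M and washed to reveal coating damage. Choose the condition giving the best specific signal relative to background and its variation. If both signals fall together, try milder additives such as NaCl, heparin or blocking IgG with the same recovery check.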